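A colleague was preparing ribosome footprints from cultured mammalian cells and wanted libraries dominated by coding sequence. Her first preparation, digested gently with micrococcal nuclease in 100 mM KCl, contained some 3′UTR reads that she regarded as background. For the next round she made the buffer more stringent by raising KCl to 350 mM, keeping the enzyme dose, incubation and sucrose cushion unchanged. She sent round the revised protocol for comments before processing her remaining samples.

The revision will probably increase the reads she wants to remove. Footprints in 3′UTRs tolerate high salt, but they are lost to digestion more readily than coding footprints. Gentle micrococcal nuclease treatment at 350 mM KCl can leave as much as a fifth to a quarter of mRNA reads there. Salt may preserve them by slowing the enzyme, although this is unproven. She should regard KCl as a digestion setting, because it will not wash these fragments away.

I recommend returning to 100 mM and digesting harder. RNase I is another option, though it favors short transcripts by comparison and can damage small subunits in high salt.

The effect rests on limited work, and other laboratories' results are mixed, so she should check it before committing her samples. She can divide one lysate between both salts, run a nuclease series in each, and calculate 3′UTR reads divided by all mRNA reads. Sucrose gradients, footprint lengths and the 18S rRNA read share will show how far each digestion went. She should adopt a condition that lowers the 3′UTR share while leaving monosomes intact.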